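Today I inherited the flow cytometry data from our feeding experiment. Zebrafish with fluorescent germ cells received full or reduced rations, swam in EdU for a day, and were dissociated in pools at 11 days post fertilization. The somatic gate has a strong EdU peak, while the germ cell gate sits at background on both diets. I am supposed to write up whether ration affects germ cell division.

Even the fully fed germ cells are blank, at an age when they should be multiplying. EdU immersion can miss them, whatever the somatic peak shows. Reports are mixed, so I will check whether their numbers rise in our fish.

I will stain intact, stage-matched larvae for Vasa and phospho-histone H3, which requires no uptake. With tyramide amplification and nucleus-wide signal counted as positive, there should be plenty to score. I will compare diets using 100 × positive germ cells / total germ cells per gonad, as a relative index.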